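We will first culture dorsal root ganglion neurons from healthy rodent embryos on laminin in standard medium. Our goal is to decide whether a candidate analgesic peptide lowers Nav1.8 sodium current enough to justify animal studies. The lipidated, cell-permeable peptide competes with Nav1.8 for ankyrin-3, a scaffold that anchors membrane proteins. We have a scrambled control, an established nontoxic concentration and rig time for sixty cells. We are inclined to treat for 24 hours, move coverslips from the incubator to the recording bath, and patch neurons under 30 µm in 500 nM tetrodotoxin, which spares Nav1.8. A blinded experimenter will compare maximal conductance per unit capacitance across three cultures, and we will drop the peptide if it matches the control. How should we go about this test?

An analgesic has to work on sensitized neurons, and these cultures will be resting. Does that matter for this mechanism? The peptide competes for a scaffold, so it should lower current only to the extent that surface channels depend on that scaffold. Inflammatory signals such as prostaglandin E2 increase Nav1.8 current, partly by delivering more channels to the membrane. If ankyrin-3 mainly retains that extra pool, a useful peptide could leave baseline current untouched. I cannot tell whether it does, but the stopping rule makes that false negative costly.

Will embryonic neurons have enough current to measure? Nav1.8 appears before birth and is supported by nerve growth factor, which these cultures normally receive for survival. Small cells in tetrodotoxin should therefore be suitable, and the slowly inactivating Nav1.8 current is distinguishable from persistent Nav1.9 current.

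Could the effect wash away in the bath? A lipidated peptide partitions into membranes and should leave slowly, and channels lost over 24 hours would need time to return. That seems a minor risk. Prostaglandin signaling, by contrast, can fade within minutes, so any sensitizing stimulus would have to remain present during recording.

Can sixty cells accommodate another condition? Assuming conductance density varies by about 40 percent between cells, three groups of twenty give a standard error near 13 percent for a difference. That should reveal a reduction of around 35 to 40 percent, a reasonable size for justifying animal work. Four groups would thin the decisive comparison further.

I would make sensitized neurons the deciding test, keeping the blinding and the 24-hour treatment. Across the three cultures, I would record twenty resting cells with scrambled peptide, twenty sensitized cells with scrambled peptide and twenty sensitized cells with the candidate, applying prostaglandin E2 before recording and keeping it in the bath. I would drop the peptide only if sensitization demonstrably raises conductance and the candidate fails to lower it. I am fairly confident that this gives a sounder decision than resting cells alone.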